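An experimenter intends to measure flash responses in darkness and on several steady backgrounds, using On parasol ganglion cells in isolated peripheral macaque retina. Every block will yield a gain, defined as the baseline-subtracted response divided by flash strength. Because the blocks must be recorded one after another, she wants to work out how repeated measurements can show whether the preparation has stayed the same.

Write measured gain as G = D × g, where D represents recording drift and g is the gain a steady cell would have. Repeating a condition gives G₂/G₁ = (D₂/D₁) × (g₂/g₁), which isolates drift only if g repeats.

In these macaque On parasol cells, dark g lies just under the peak and rises toward it after background light. Near 0.05 photoisomerizations per rod per second, g is reproducible, so revisit that background to estimate D₂/D₁.

To test darkness, use fresh tissue and two or three fixed flash strengths, since dark responses scale nonlinearly. Measure before and after a dark wait as long as the experiment. Then record reference, backgrounds, reference and darkness. If only dark gain shifts beyond trial variability, and only after light, first try collecting all dark responses beforehand and normalizing to them.

"How much can I trust that, and what if things still move?" she asks.

The reference is workable but has no demonstrated advantage over darkness, and the reordering is only a first attempt. If the reference or the early dark readings shift, wait, retest, and discard the run if they still disagree.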